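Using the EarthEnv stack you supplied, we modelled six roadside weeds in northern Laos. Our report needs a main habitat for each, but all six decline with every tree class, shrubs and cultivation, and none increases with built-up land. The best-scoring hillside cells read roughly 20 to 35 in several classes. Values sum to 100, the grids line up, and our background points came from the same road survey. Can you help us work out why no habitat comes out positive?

Most likely your weeds score best where no class dominates, so every class looks unfavourable as it rises. That needn't mean they favour mixed habitat. EarthEnv blends several older maps at 1 km, and its values reflect agreement as well as cover, so scores of 20 to 35 have two readings.

1. The hillsides may be real mosaics of swidden, fallow and forest, which would suit weeds well.

2. The source maps may disagree, through error or because regrowth fits no class and gets called forest, shrubs or crops. That also splits the scores, even over uniform vegetation.

First check the herbaceous layer, which you didn't mention. Then take each cell's largest score across all land classes, excluding open water, as its certainty. Map this beside suitability and compare presences with background points, as there is no established cutoff. Lower values at presences would fit either reading.

To separate them, inspect about 20 top-scoring and 20 low-scoring cells on imagery from near your survey date. Patchwork at the best sites supports the first, while uniform cover points to the second.

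Replot each class alone too, since curves that hold the others fixed describe totals that cannot exist.

For the report, take each weed's main habitat from field notes or imagery within 50 to 100 m of its records, compared with the background points. ESA WorldCover at 10 m helps, though fallow needs checking by eye. If the imagery agrees, "roadsides in shifting cultivation and regrowth" is a legitimate habitat for all six. I wouldn't infer habitats, avoidance or a liking for edges from the present curves.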